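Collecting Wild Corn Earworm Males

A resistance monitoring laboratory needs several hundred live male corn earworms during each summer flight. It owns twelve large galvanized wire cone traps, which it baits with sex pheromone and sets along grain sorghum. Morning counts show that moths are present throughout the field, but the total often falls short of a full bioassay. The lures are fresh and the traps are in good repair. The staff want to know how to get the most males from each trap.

Wrap the traps in white cheesecloth. A large cone and a good lure might seem sufficient, but males appear to steer by sight as well as smell, even at night. They probably respond to brightness against the crop, and gray wire offers little contrast.

1. Cover the outside of both the cone and the collector. Yellow cloth also works well, but avoid green, gray and black.
2. Tie the two pieces on separately so that the collector remains removable. Leave the entrance and funnel unobstructed, and keep the weave and number of layers uniform.
3. Suspend the lure in the middle of the entrance. Stand the trap clear of leaves, with its opening at the customary height of 1 to 1.5 meters.
4. Renew the cloth whenever it darkens.

Expect anything from about half again as many males to several times as many. The variation is unexplained, so plan around the low end. Wrapped cones may also catch about twice as many as commercial white nylon traps, although the support for that is particularly slight.

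Because the evidence is limited, measure the gain on site. Arrange the traps in several blocks, each containing wrapped and bare cones with identical lures, plus a nylon trap if a purchase is being considered. Move the traps nightly until each has occupied every position in its block. For each night with a catch, calculate:

Share = trap's catch ÷ total catch in its block that night.

Shares allow for heavy and light flights. Compare their averages alongside the raw counts, and record how many males survive to be used. A trap standing alone may show a different gain from one with neighbors. If the counts also guide spraying, recalibrate any threshold that was developed with bare traps.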